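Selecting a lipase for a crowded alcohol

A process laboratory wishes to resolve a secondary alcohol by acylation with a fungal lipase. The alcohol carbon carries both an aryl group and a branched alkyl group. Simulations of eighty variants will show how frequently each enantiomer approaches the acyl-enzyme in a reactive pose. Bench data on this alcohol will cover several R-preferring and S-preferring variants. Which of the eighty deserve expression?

A quick ranking by pose frequency could assign preferences backwards and eliminate useful catalysts. Such near-attack counts miss about half the time for cis-stilbene oxide in limonene epoxide hydrolase, even with expanded sampling. Lipases may or may not behave similarly, but crowding beside the reacting atom calls for a test.

Apply the identical scoring to the bench-tested variants. It must recognise both preferences and outperform always choosing the prevalent one. Filter the eighty only after a pass. After a failure, disregard the ranking and measure selectivity directly.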